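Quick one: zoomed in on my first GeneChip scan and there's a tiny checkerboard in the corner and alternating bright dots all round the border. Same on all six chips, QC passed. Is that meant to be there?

Yes, that's meant to be there. The checkerboard and alternating border are built-in control features that bind Control Oligo B2, a biotinylated oligo in your hybridization cocktail. The software uses them to align the grid, and they don't contribute to your gene expression values. You may also spot the array name spelled out in bright features.

With the same pattern on all six chips and QC passed, you can go ahead with the analysis. While you have the images open, three things are worth a glance:

1. Check that the grid overlay sits squarely on the features at each corner. If it is ever offset, realign it and regenerate the CEL file.
2. Zoom out and look for bubbles, scratches or broad hazy patches, which summary metrics can miss. Small specks rarely matter, because each transcript is measured by several probes.
3. Use the same contrast settings when comparing chips, since automatic scaling can make similar scans look quite different.

Then normalize all six CEL files together, with RMA as the usual choice. Keep the DAT images too, as a good scan makes a handy reference. If a future chip is dim but its border is bright, staining and scanning worked, so look first at the sample preparation.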